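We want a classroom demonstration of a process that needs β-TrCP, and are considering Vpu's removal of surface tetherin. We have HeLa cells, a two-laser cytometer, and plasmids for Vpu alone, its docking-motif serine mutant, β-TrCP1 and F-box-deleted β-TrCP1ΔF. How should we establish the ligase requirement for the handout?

Both of your ways of interfering act on one binding site. Destroying a site and covering it can each exclude everything that binds there, so their agreement doesn't identify the partner that matters.

Here the mutation destroys Vpu's motif and ΔF covers it. Even if full-length β-TrCP1 is inert, perhaps because it lets go sooner, you would show only motif dependence, and the handout would overstate the ligase's role.

Labs disagree about whether Vpu needs β-TrCP to counter tetherin, so check the endogenous ligase in your cells. Don't rest on siRNA, since activity can survive knockdown yet lose nearly all its motif-dependent part on knockout. Knock out both β-TrCP paralogs, add the receptor back, and compare wild-type Vpu with the mutant, dividing surface tetherin by each line's no-Vpu value. Teach the ligase requirement if wild-type activity falls to the mutant's level and add-back restores it.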